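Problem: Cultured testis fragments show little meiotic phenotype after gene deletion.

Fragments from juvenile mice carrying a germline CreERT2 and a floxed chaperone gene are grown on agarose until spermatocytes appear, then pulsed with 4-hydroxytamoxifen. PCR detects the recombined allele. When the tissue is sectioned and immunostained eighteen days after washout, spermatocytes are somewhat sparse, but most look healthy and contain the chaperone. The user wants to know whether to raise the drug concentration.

Likely cause: The tissue may have been fixed after the deficient cells disappeared. Protein loss can take only days and requires no division. When depleted spermatocytes die and deficient precursors cannot replace them, unrecombined cells remain, making successful induction look weak.

Remedy: Change the fixation schedule before changing the dose.

1. Fix fragments at washout and every second day through day 8, alongside drug-treated control tissue.
2. Stain for SYCP3, H1t and the chaperone. Record pachytene cells per tubule and the share lacking the chaperone. Score zygotene cells separately.
3. Multiply the pachytene count by its negative share to obtain usable cells per tubule.
4. Adopt the first time point with a negative majority and nearly normal cell numbers.

Confirmation: Suspect selection if pachytene numbers and their negative share fall together while zygotene cells stay negative. TUNEL can locate the dying stage.

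Limits: These intervals are borrowed from limited work in living mice, and explants may differ. Continue sampling if numbers hold while depletion improves.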